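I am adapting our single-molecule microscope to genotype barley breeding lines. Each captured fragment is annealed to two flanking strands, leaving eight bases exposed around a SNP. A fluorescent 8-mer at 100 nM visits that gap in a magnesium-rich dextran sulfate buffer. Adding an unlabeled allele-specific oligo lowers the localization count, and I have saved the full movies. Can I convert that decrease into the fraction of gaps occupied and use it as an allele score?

Score alleles by localizations per molecule, but do not read the decrease as occupancy. That conversion assumes each probe visit lasts as long as before. A complementary oligo at 100–600 nM can end visits markedly sooner, even with no toehold. If dwell halves, counts halve without any change in event frequency.

First extract durations and frequencies separately from your movies. Then take known homozygous lines and titrate each allele's oligo from zero to 600 nM, giving matched and mismatched series. Expect much weaker suppression from the mismatch.

At each concentration C, fit the durations, allowing two exponentials, and average their lifetimes weighted by population to obtain τ. Try 1/τ = 1/τ₀ + kC with k free. Reports from different groups disagree, so let this plot decide whether shortening applies to your barley constructs. Use faster frames to look for missed events and a last oligo-free round to check that sites survive.

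Work where the two series differ most, trying 300 nM first. Assign each well-sampled molecule to the allele whose oligo leaves fewer localizations.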